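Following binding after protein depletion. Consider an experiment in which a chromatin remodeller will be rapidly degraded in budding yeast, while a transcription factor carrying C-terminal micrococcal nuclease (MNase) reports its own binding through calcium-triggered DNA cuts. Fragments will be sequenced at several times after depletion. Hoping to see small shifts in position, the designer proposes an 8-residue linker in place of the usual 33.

Cleavage data depend on the fusion's activity as well as on its binding. Shortening the linker leaves some factors' patterns essentially unchanged, but practical experience shows that it can also eliminate detectable cutting, for reasons still unsettled. A depletion series would then have no signal to follow.

Before depleting anything, examine DNA from sequence-verified short-linker, long-linker and free MNase strains on a gel, before and 2.5 minutes after calcium. The short fusion qualifies only if it smears more than free MNase. If this comparison is impractical, build the series with 33 residues.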